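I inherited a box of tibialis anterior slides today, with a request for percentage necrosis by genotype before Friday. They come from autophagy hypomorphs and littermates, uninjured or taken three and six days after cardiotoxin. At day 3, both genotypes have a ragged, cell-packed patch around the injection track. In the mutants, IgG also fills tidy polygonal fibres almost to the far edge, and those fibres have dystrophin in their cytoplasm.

Those tidy fibres bother me. IgG only tells me that their membranes opened, and internalised dystrophin cannot prove death either. Counting them could greatly exaggerate mutant necrosis. I'll blind the slides and tally positive fibres as leaky wherever size and shape match uninjured muscle of that genotype, nuclei are peripheral and infiltrate is absent. Positive fibres amid infiltrate go under necrotic. Survival is still an inference, so I'll check that territory at day 6. Full-sized, IgG-negative fibres with peripheral nuclei would support it, while small, centrally nucleated ones would mean replacement.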